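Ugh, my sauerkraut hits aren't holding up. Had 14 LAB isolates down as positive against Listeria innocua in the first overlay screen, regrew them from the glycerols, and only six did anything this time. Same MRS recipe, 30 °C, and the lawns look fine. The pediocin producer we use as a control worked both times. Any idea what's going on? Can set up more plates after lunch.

My best bet is that the eight dropouts were acid zones. LAB make enough lactic acid on standard MRS to inhibit Listeria, and borderline zones come and go with spot size, agar depth and incubation time. Your pediocin control shows that the indicator is sensitive, but a strong producer won't reveal that variation.

The next possibility is real bacteriocins that weren't expressed well straight out of the freezer, since production often depends on cell density. Two broth passages should help. Less likely, the originals were mixed or lost a plasmid, and you regrew a nonproducer.

After lunch, spot all 14 and the control on ordinary MRS and on MRS made with only 0.2% glucose, using equal agar volumes and 5 µL spots. If you only have premixed MRS, buffer it with about 0.1 M phosphate at pH 7. Add a nonproducing LAB as an acid control if you have one. Grow overnight at 30 °C, anaerobically if possible to limit peroxide, and start broths for passaging too.

Tomorrow, put 2 to 3 µL of proteinase K (10 to 20 mg/mL) beside each spot and leave it for an hour or two at 37 °C before overlaying. A zone with a bite missing on the protease side points to a bacteriocin. A fuzzy zone that ignores protease and disappears with low glucose or buffering is almost certainly acid.

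For any that stay negative, try the passaged cultures at 25 and 30 °C, and test five or so separate colonies if the original zone was large and sharp. If that gives nothing, drop them and carry on with whichever of the six pass the protease test.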